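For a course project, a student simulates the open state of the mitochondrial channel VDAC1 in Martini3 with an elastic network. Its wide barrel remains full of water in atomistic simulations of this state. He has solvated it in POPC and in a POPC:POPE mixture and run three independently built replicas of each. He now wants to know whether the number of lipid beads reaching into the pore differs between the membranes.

Question 1. What is the standard comparison, and when does it fail?

Answer. One solvates the protein and compares lipid counts. This can fail when a pore that dries atomistically stays wet in Martini3, because hydration can govern both lipid entry and the composition effect. Water-excluded runs are then needed too.

Question 2. Does that concern apply here?

Answer. It does not. Open VDAC1 stays hydrated atomistically, so the wet pore is the relevant one.

Question 3. How should he proceed?

Answer. He should count headgroup and tail beads in his existing runs and compare membrane means, taking error bars from the replicas.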